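Whatever a model has no place for gets booked under something else. I've been reading about brain perfusion scans, where the usual analysis assumes that cerebrospinal fluid gives no signal. Labelled water does reach the fluid, and its signal is credited to nearby grey matter as extra blood flow.

Protein unfolding seems similar. Allow only folded and unfolded forms, and stiffening one loose helix can look like a large gain for the entire protein, probably because the fit can't distinguish overlapping transitions. The curve may still look excellent.

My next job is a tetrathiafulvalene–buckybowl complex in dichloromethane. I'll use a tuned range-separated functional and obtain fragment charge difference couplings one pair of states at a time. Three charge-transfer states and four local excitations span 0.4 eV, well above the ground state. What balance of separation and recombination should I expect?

Each pair leaves no place for the other states, so their influence may be booked as coupling. They are my unmodelled fluid. The direction is particular to this formula: the gap multiplies any stray transition charge, which is probably why recombination suffers most. I could wrongly dismiss the complex as unable to hold its charges apart.

I can't rely on the large gap or on purity. Recombination couplings can run 30 to 100 times high, with separation off by up to threefold either way. Others' results disagree, so I'll compute both versions. I'll diagonalize the charge-difference matrix over all eight states, ground included, rediagonalize the Hamiltonian within neutral and charge-transfer blocks, and add higher states until recombination stops changing.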